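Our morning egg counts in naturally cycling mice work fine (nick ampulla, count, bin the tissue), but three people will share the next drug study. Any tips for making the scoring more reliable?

The biggest gain is to stop binning the evidence. Photograph each set of eggs and fix the ovaries, so a surprising count can be checked. Overnight formalin followed by 70% ethanol costs little, and you need only section the doubtful cases.

Most disagreement will probably come from recovery, so agree on one dissection method. Keep each oviduct in its own drop, record whether the ampulla is swollen before nicking it, and disperse the cumulus in about 0.3 mg/mL hyaluronidase before counting. Record intact, fragmented and degenerate eggs separately, using a shared sheet of example photographs. Note any eggs that were already free of cumulus, since they may have been ovulated earlier.

Give zeros their own rule, because a drug effect and a failed dissection can look identical. Have a second person check the dish and tease apart the rest of the oviduct, recording where any eggs lie. Eggs beyond the ampulla may mean early ovulation, which could otherwise pass for a block (flushing also recovers them, but loses their position). If the oviduct is still empty, section those ovaries. Fresh corpora lutea point to lost eggs, altered transport or luteinization without rupture, so look for trapped oocytes too.

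Before the study, have all three people independently count the same ten or so preparations, aiming to agree within one egg and on every zero. Watch each other dissect a few as well, since matching counts won't reveal eggs left in the tissue.

During the study, have someone else code the animals, and give each scorer an equal share of every treatment, with vehicle controls spread across days. Keep collection within the same two-hour window and mix the order of groups. Have a second scorer recount about one photograph in five to catch drift.

Finally, write down the exclusion rules before unblinding, and record a damaged or lost oviduct as missing rather than zero. Put the scorer and collection time on the sheet so you can check both in the analysis.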